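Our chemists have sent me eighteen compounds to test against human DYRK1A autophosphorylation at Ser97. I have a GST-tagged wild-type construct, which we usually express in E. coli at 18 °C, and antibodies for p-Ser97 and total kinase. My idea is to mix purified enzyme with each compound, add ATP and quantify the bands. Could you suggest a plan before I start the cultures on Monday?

Change Tyr319 to glutamate and express that mutant at 6 °C, inducing a cold-shock vector with 1 mM IPTG for 24 hours. Aspartate also works, but leave Tyr321 alone because acidic replacements there aggregate.

Ser97 is phosphorylated once, during folding, so your usual enzyme will have passed that stage, and stripping it will not restore the reaction. Cold holds the reaction back, while Y319E mimics the tyrosine phosphorylation that apparently must precede it. Cooling wild type gives no response.

Purify cold, skip phosphatase, and verify ATP-dependent p-Ser97 gain at 37 °C before testing compounds.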